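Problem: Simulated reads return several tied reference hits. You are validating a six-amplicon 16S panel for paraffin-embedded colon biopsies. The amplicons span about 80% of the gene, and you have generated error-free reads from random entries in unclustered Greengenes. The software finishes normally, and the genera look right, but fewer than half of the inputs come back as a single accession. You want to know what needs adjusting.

Most people first tighten the alignment settings, but no setting separates references that differ only outside the sequenced bases. With this design, expect only about 40% of entries to be unique, against roughly 20% for V4. Those rates rest on one panel and database, so count your own. Run in silico PCR on the whole database, keep the read-covered bases without primers, and group entries matching across all regions, treating failed amplification as its own state. The fraction that amplify and stand alone is your ceiling. Report the others as groups.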